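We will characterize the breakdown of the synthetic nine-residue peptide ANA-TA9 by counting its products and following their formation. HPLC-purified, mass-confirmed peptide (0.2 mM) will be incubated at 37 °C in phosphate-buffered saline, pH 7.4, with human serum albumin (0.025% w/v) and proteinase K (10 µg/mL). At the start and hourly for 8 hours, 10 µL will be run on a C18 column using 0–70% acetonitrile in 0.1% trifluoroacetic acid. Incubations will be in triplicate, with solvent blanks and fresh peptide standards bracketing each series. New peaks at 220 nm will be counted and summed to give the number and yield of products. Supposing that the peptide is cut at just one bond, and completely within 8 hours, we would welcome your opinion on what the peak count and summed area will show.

The obvious expectation is that the parent peak disappears while two product peaks grow, provided that both fragments are retained and resolved. Their summed area would approach slightly less than that of the parent, since one of eight peptide bonds is lost.

That requires the peptide to be the only source of new peaks, but proteinase K has broad specificity and will also digest albumin. Although 0.025% sounds small, it is 0.25 mg/mL, compared with roughly 0.2 mg/mL of peptide. In peptide bonds, which dominate absorbance at 220 nm, that is roughly 2.2 mM from albumin against 1.6 mM from ANA-TA9. At an enzyme-to-albumin mass ratio of 1:25, eight hours at 37 °C should release many fragments that elute across this gradient. Neither solvent blanks nor fresh peptide standards will reveal their origin, and they will recur in every replicate.

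The simple expectation therefore fails. You should see many more than two new peaks, possibly dozens with overlaps, and their summed area will overstate the yield, potentially exceeding the starting peptide's area and still rising after the parent is gone. A single cut would look like cleavage at many sites. Omit albumin if it is dispensable. Otherwise, run a matched time course of albumin and proteinase K without peptide, identify the true fragments by LC-MS, and quantify only those alongside loss of the parent.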